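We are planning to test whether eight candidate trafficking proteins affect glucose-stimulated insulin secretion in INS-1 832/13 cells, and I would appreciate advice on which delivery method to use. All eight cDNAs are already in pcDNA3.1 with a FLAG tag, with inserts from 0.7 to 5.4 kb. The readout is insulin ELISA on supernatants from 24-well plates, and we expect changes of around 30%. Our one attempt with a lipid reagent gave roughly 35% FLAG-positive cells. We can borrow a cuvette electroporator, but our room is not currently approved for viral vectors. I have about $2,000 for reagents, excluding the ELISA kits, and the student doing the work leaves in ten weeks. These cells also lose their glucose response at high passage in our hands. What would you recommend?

I'd keep the lipid reagent and cotransfect a secretion reporter. At 35% efficiency, a 30% effect becomes about 10% in total insulin, which is easily lost in well-to-well noise. A reporter reads out only transfected cells and needs no recloning.

1. Order proinsulin-Gaussia luciferase now if you have a luminometer, as plasmid and substrate should fit your budget. Otherwise use human growth hormone, which needs its own ELISA. Human insulin won't work because 832/13 cells already express it.
2. In weeks 1 to 3, freeze plenty of low-passage vials and pilot about 0.5 µg DNA per well at 3:1 candidate to reporter. Confirm that the reporter tracks insulin and check FLAG expression, especially for the 5.4 kb insert.
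3. In weeks 4 to 7, screen all eight against empty vector in triplicate, in four independent transfections. At 48 to 72 hours, preincubate for two hours in 2.8 mM glucose, then compare 2.8 and 16.7 mM for one hour. Normalize to cellular reporter content.
4. Use the remaining weeks to confirm hits by insulin ELISA, using electroporation if you can reach about 70% efficiency with the glucose response intact.

Electroporation is also your fallback if the reporter disappoints. I'd skip stable lines, which cost too many passages, and viral approval and recloning could consume most of your ten weeks.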